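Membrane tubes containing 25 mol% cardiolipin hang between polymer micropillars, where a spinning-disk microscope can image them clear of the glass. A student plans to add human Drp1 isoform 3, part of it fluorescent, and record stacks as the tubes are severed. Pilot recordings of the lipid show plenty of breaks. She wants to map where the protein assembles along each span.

Brightness comes from labeled molecules, whereas cutting can come entirely from unlabeled ones. Validation therefore requires the probe alone. Demand binding after ten minutes and washing, then calculate GTPase rate with cardiolipin liposomes divided by rate without, alongside wild type. Reject values near one.

Typical Alexa 488 maleimide labeling fails this test. BODIPY-FL iodoacetamide can pass but may cause aggregation. GFP weakens Drp1 at either terminus, yet C-terminal monomeric EGFP fusion mixed equally with unlabeled protein can serve. Outcomes vary across labs, so test your own preparation.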